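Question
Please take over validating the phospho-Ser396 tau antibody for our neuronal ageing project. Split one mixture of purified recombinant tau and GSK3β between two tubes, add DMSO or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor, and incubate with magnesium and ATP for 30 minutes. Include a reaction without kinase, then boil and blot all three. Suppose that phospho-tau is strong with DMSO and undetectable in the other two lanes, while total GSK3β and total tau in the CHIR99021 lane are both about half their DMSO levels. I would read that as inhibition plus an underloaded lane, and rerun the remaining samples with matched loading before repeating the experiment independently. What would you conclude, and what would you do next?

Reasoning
Both total proteins are down by about half in the inhibitor lane, and both came from one mixture. Losing some volume during loading would do exactly that, as would uneven transfer. I still want to see whether anything in the tubes could produce this pattern and mislead me about the antibody.

CHIR99021 occupies the kinase's ATP pocket, and in cells it would also change signalling and possibly protein turnover. Here I have purified proteins, with no synthesis or degradation machinery, so that route is closed. DMSO is in both tubes and cannot explain a difference between them.

Phosphorylation changes tau's charge and mobility, and it can change how a total tau antibody binds. That might distort the tau signal, but it would not readily lower GSK3β by the same factor. The inhibitor could conceivably precipitate protein or encourage it to stick to the tube, but I would need two very different proteins to be lost equally, with nothing else suggesting it. A loading error is much simpler, and the proposed rerun would expose a persistent shortfall anyway.

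Could the compound interfere with detection itself? Boiling in SDS unfolds the kinase and releases this reversible inhibitor, which then separates from the proteins in the gel. It should be nowhere near the epitope when the antibody arrives.

That leaves the question of whether underloading alone could erase the phospho-tau band. Half of a strong band should ordinarily remain visible, so a twofold shortfall is a poor explanation for its disappearance. The reaction without kinase independently indicates that the antibody does not detect unmodified tau at this exposure. My claim is therefore that recognition depends on GSK3β phosphorylation, since the kinase modifies several tau sites and this blot does not single out Ser396.

I am confident that the proposed reading is the right one, namely inhibition plus an underloaded lane. I will rerun the remaining samples with matched loading and then repeat the experiment independently, with nothing added.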